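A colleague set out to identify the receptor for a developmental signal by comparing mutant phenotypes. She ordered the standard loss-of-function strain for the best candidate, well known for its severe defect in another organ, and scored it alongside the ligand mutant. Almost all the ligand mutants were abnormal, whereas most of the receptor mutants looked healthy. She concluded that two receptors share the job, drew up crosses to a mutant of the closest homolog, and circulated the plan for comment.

The usual response to a mild phenotype is to build a double mutant, but that assumes the first mutation eliminates the protein. Even a long-accepted null may leave enough to conceal most of a gene's role. The severe defect elsewhere is no assurance, since organs can need different amounts. Nor would a stronger double mutant settle the matter, because a partial allele can be enhanced by a gene in its own pathway or a parallel one.

Unless the strain has already been verified as null in this tissue and stage, she should postpone the crosses and look up exactly what the mutation removes. A lesion that reduces transcription while sparing the coding sequence is especially suspect.

Next she should blot for the protein at the stage when the signal acts, preferably in the affected tissue. Wild type and a confirmed null, if one exists, will help separate real products from nonspecific bands. She needs to know where the antibody binds, as one against the C terminus will overlook N-terminal fragments. Measuring total mRNA is no substitute, since it can even rise in mutants.

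If any doubt survives, the most valuable investment is a true null. She can remove the coding region or disrupt an essential exon common to all isoforms, and must then show that the protein is lost.

She should score that null, the standard strain, the ligand null and wild type in one experiment, recording how many animals are affected and how badly. An independent marker should confirm the defect, and rescue, a second null or a deficiency should exclude background mutations.

If the two nulls match, the original difference requires no redundant receptor. She could then argue for a shared pathway, though she would not have shown binding or excluded a co-receptor. If the receptor null is still milder, her crosses become worthwhile, using the verified allele.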